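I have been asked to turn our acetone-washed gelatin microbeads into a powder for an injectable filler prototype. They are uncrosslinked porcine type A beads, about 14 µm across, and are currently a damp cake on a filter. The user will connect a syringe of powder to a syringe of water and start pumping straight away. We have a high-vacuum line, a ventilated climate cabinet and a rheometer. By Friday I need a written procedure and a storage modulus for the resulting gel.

The modulus I measure will come from bonds made when shear pushes hydrated bead surfaces together. Pumping lasts under two minutes, so beads that wet slowly probably miss much of their chance to bond. Drying sets how fast they wet. The vacuum line is tempting for removing acetone, but high vacuum slows hydration even without heat, and I would get a softer gel from the same mixing.

I will therefore spread the beads thinly in the ventilated cabinet for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is stable, I will seal them, with no final spell under vacuum.

A steady mass tells me nothing about wetting, so I will also put a 20 µL water droplet on the powder. It should vanish in about a second.

Next I will load 400 mg of beads into one syringe and 1.6 mL of water into the other, exclude air, and mix at 25 °C for 100 back-and-forth cycles at one per second. I will immediately measure the storage modulus with parallel plates at 25 °C, 1 Hz and 0.5% strain. For beads this size, I expect something on the order of 100 Pa.

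If the droplet lingers or the gel is weak, I will compare immediate mixing with a 60-minute rest in water before mixing, with three replicates each. Cycle count, bead size and trapped air must match, since each can shift the modulus severalfold or more. If resting restores stiffness, hydration was limiting and that batch keeps the rest. Any powder that has been vacuum-dried gets the hour by default.

The evidence is limited to one gelatin, and the molecular cause is unknown. If we want to package the powder with desiccant, I will repeat the droplet and resting checks after storage.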